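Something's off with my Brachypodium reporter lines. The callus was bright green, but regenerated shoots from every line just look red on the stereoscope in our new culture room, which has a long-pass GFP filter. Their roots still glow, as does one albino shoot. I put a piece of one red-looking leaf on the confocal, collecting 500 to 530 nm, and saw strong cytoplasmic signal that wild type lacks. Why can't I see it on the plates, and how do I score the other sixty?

Your lines are almost certainly fine, and chlorophyll is hiding the GFP. A long-pass filter transmits its intense red fluorescence, which swamps the green, and chlorophyll also absorbs some of the blue excitation light. That is why callus, roots and the albino shoot still glow. Your confocal window excluded the red and confirmed expression in the leaf.

For the other sixty, score the roots on the stereoscope you have. Look at young roots through the bottom of the sealed plate, with the room dark and a wild-type plant alongside. Fix the exposure using your confirmed line and record each plant as strong, weak or negative. Ignore brown or damaged tissue, which often glows yellowish on its own.

To score shoots directly, fit or borrow a band-pass GFP emission filter of roughly 500 to 550 nm. The green channel of a color camera can serve as a stopgap, though it may miss weak lines. For rootless or doubtful plants, snip a leaf tip aseptically and use your existing confocal settings, mounting several pieces per slide.

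Check a leaf that way before discarding any apparent negative, and on the lines you finally keep, since a positive root does not guarantee a uniformly expressing shoot. There is no need to repeat the transformation or delay moving rooted plants to soil.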